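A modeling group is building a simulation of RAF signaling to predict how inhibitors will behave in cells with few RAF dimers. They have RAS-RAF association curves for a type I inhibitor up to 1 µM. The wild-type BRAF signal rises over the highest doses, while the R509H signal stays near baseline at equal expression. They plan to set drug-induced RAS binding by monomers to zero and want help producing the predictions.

Interface mutations can reduce a kinase's affinity for a drug as well as its ability to pair.

Question 1. Does the flat curve justify the zero?

It does not. R509H can weaken type I binding roughly fivefold, and the wild type responds only near the top dose. The mutant may simply carry too little drug, and every prediction for dimer-poor cells would inherit that mistake.

Question 2. What should be measured before the parameter is fixed?

Measure this inhibitor's binding to both purified kinase domains by tracer displacement, with little ligand depletion. Find each protein's tracer Kd and use Ki = IC50 / (1 + [tracer]/tracer Kd). Extend the cellular doses to cover any shift, confirm comparable occupancy, and measure dimerization over that range. Zero is supported if the occupied mutant neither dimerizes nor responds.

Question 3. Could the group just rescale the mutant's doses by five?

No. That rough size rests on a few compounds and an engineered, isolated domain, so it may not hold in their cells. Until they have their own measurements, they should simulate both mechanisms and label the requirement unresolved.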